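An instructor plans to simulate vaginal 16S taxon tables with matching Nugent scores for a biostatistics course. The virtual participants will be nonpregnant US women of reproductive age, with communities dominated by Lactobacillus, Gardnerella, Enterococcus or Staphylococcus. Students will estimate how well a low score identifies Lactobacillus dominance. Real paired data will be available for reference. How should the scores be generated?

**What would a hasty simulation get wrong?** Adding up points makes Enterococcus and Staphylococcus communities intermediate. Real ones often score 0–3, perhaps through a minority of visible lactobacilli.

**How would that mislead students?** Low scores would look like better evidence of Lactobacillus dominance than they are.

**What should the instructor do?** Tabulate score categories separately for the two communities, using one blindly read smear per woman. Try drawing scores from those frequencies, and compare with fresh blind readings. If either community has too few pairs, get more smears read before simulating it.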